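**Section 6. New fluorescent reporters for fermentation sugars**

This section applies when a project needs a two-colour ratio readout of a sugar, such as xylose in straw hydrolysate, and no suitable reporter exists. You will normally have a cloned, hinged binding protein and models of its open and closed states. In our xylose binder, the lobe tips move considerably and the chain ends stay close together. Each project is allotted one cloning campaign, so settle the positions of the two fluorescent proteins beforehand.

Screen circular permutants on terminal fusions first, even when the termini barely move.

1. Attach exchangeable donor and acceptor cassettes to the intact binder's ends. Bulky insertions in mobile loops may obstruct folding or closure, even at sites that take dyes.
2. Pair every native and permuted donor with every such acceptor. Stationary ends probably signal through reorientation, and productive pairings are unpredictable.
3. Collect complete spectra at low and high sugar. Require reproducible, opposed peak changes of either sign, because intensity alone can change without FRET.
4. Try three, five and seven residues for each linker separately, since tether length affects the response.
5. Measure donor lifetimes and calculate E = 1 − τ(sensor)/τ(donor alone) to establish that transfer changes reversibly.
6. Titrate with xylose, glucose and mixtures, then recalibrate in hydrolysate. Fusion can shift selectivity, and the surroundings can reduce the response.
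7. Use exposed loops away from the pocket if the ends are essential or step 3 finds nothing. Evidence favouring termini is limited, so success is not assured.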